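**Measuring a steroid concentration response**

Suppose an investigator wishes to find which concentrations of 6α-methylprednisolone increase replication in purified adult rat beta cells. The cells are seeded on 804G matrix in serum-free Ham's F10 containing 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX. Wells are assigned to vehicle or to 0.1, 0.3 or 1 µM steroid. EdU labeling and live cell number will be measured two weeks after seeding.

Both measurements build up as cells are gradually drawn into division. The first commit about two days after meeting the steroid, copy their DNA at about three days, and divide before four. Under continued exposure, others follow for about two weeks. Cells left untreated until day 6, however, may never begin, although nearly all remain viable. Dosing only in the second week can therefore flatten the entire curve.

Plan the calendar from seeding. Count live cells and apply every concentration on day 1, allowing no start beyond day 3. Change medium and steroid on days 4, 7, 10 and 13, and keep 10 µM EdU present on days 11–14. Finally, count live cells across whole parallel wells and express them relative to both baseline and vehicle. An effective dose gives around 1.5-fold expansion.

A flat curve from a late start is inconclusive, however many replicates it includes. Repeat it with early and delayed starts from one isolation, matching exposure length, pulse length and control age. The window rests on limited work, its cause is unknown, and starts on days 4 and 5 are untested.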